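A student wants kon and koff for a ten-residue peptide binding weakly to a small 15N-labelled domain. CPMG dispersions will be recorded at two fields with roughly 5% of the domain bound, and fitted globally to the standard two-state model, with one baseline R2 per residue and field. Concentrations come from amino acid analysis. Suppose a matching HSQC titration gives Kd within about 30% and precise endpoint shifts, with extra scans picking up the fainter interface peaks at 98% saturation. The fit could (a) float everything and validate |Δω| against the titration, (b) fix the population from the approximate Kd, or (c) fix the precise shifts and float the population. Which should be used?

The faint interface peaks at 98% saturation need explaining. A ten-residue peptide adds only about a kilodalton, and slower tumbling or dilution would weaken peaks throughout the domain. Residual binding exchange should also be small, because at 98% saturation the exchange rate is fifty times koff. For a koff of 500 per second and a shift difference of 1,000 radians per second, it adds less than 1 per second to R2. Large proton shifts could contribute more, but there is a real risk that the bound interface has its own motion and relaxes much faster than the free one.

The standard model gives both states the same R2. When the bound population is small, extra bound-state relaxation removes coherence from that state much as dissociation does. The fitted rate becomes approximately koff plus the extra relaxation, the baseline absorbs the raised plateau, and the population shrinks by the square of the ratio of true to fitted rate. With koff at 500 and an extra 150 per second, the fit would return about 650 per second and 3% bound instead of 5%, with essentially correct shifts.

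Option (a) could therefore pass its validation with the wrong kinetics, and (c) fixes the quantity that was already right. The population is what exposes the error. Even a 30% uncertainty in it translates to only about 15% in the corrected koff, because of the square root, and amino acid analysis makes concentration error a lesser concern. Option (b) uses that information, but with equal baselines it would force the mismatch into other parameters.

Use a modified (b). Set the population from Kd and the concentrations, allow extra bound-state R2 for the interface residues, and restrain the shifts to the titration values. Repeat the fit at both ends of the Kd range, calculate kon as koff divided by Kd each time, and include that spread in the uncertainty of both rates.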